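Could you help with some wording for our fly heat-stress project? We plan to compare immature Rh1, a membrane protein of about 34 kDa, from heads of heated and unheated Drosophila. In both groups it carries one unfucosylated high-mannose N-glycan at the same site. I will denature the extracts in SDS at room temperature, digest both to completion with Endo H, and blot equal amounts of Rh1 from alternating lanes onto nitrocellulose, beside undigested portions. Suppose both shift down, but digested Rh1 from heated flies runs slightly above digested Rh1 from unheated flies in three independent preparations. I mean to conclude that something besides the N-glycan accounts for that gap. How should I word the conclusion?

Your reasoning depends on digestion leaving the same thing behind on both proteins, so that is the place to look first. Endo H does not remove the whole glycan. It cuts between the two core GlcNAc sugars and leaves one attached to the asparagine. If that remnant carried a fucose in only one group, the N-glycan could still cause a gap. Here, though, both glycans are unfucosylated and occupy the same site. However many mannoses each began with, both end as one identical GlcNAc.

Could the heated sample simply have kept its glycan? High-mannose chains are good Endo H substrates, you are digesting to completion, and both bands move down relative to their undigested partners. With only one site, partial digestion would also leave some protein at the original position, which those neighboring lanes would reveal.

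Next, think about the gel. Uneven running or overloading can displace a band slightly, but alternating lanes and equal amounts of Rh1 address those problems, and three independent preparations make an accident unlikely. Room-temperature SDS is sensible because rhodopsin tends to aggregate when boiled. It may leave some folded structure, so the two proteins could differ in shape or detergent binding as well as in a chemical modification. Any of these would still be something besides the N-glycan. They just mean that what you have measured is mobility, which need not reflect mass.

Your conclusion is sound, and you can state it confidently. Write: "After complete Endo H digestion, immature Rh1 from heated flies migrated slightly more slowly than Rh1 from unheated flies in three independent preparations. Because digestion leaves the same single GlcNAc on both, this mobility difference reflects something other than the N-glycan."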